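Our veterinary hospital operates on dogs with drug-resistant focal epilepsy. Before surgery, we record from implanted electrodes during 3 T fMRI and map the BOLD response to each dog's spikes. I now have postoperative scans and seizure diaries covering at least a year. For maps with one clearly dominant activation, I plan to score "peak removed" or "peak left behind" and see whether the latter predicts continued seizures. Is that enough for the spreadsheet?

Best answer: Add a column asking whether any significant cluster was removed. Contacts suppress nearby signal, so the activation that matters may rank second. Predict continued seizures only when every cluster was left behind. If a weaker cluster, or just part of the strongest, was removed without the peak, enter "indeterminate". Such cases can do well, so counting them as expected failures weakens your predictions. Test "peak removed" against "no cluster removed" and list the rest separately. The human evidence is thin and mixed, so check each group against your dogs' diaries.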